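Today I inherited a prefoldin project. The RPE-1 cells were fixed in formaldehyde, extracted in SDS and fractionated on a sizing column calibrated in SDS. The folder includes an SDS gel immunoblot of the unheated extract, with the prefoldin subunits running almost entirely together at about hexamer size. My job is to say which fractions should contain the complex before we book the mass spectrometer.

Normally I would read the assembled mass off the calibration, which misleads when fixation leaves subunits unlinked and SDS separates them. That can happen to complexes in or facing the mitochondrial matrix even when cytosolic markers look fine. Here, however, the blot shows my own cytosolic target surviving SDS in this very extract, so crosslinking is already established. I will locate the hexamer's mass, roughly 100 kDa, on the curve and submit that fraction with its neighbors on both sides.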